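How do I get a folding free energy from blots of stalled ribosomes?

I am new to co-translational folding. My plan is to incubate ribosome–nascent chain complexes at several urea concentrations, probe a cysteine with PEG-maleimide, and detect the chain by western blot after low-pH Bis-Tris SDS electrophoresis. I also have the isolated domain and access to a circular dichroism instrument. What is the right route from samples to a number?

Locate the peptidyl-tRNA separately at every urea concentration before measuring anything. It is natural to expect level bands in SDS, but this species can run faster after incubation at intermediate urea concentrations. Fixed boxes then lose signal, and the dip is easily mistaken for proteolysis, chain release or unfolding.

To assign it, run the series without PEG-maleimide. After incubation, digest some of each sample with RNase A and run that alongside. The digests should form a level row at the free-chain position, showing that any dip depends on the tRNA. If they do not, investigate incomplete digestion, proteolysis or gel distortion. The evidence comes from one protein system on 12% gels at pH 5.7, and the mechanism is unknown, so use this control to find the shift's size, its range and any recovery at high urea.

For the measurement itself, use a single cysteine that is buried in the folded domain and lies outside the exit tunnel. Equilibrate in urea for at least two hours at 10 °C, add 2 mM PEG-maleimide for ten minutes, and quench with excess DTT. Place boxes lane by lane and calculate f = labelled/(labelled + unlabelled) within the blot's linear range. The shift need not matter as long as the species stay resolved.

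Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b the amplitude, C the midpoint, m the denaturant dependence, R the gas constant and T the absolute temperature. Your unfolding free energy is mC.

Keep to points below about 3 M urea unless you have verified ribosome integrity higher up. Ribosomes dissociate, and a surviving peptidyl-tRNA band does not show otherwise. With so narrow a range, fix m at the isolated domain's value and state that assumption.

Finally, check that labelling and circular dichroism agree for the isolated domain, and that a complex with a very long linker approaches the same stability.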